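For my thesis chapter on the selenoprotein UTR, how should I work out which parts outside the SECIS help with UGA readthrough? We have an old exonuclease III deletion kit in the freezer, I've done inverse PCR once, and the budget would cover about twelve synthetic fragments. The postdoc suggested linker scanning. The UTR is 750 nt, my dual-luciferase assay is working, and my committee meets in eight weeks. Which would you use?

I'd use the synthetic fragments. Linker scanning 750 nt takes too many constructs, and an old exonuclease III kit gives unpredictable endpoints.

1. In weeks 1 to 3, order and clone about nine UTRs, each replacing a different 70 to 80 nt block outside the SECIS with neutral sequence, preserving spacing. Add SECIS-only and inactive SECIS controls, leaving one spare. Check that each design preserves the predicted SECIS fold.
2. In weeks 4 and 5, run three independent transfections alongside wild type, keeping selenium constant.
3. In weeks 6 and 7, subdivide the best hit by inverse PCR. Retest hits with a sense codon replacing UGA to separate readthrough from general expression effects. If the best hit splits a predicted hairpin, also replace that whole hairpin, since a leftover strand might disrupt the SECIS. Recovery would mean the hairpin is dispensable.

If synthesis stalls, delete the same blocks by inverse PCR. Save linker scanning for fine mapping after the meeting.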